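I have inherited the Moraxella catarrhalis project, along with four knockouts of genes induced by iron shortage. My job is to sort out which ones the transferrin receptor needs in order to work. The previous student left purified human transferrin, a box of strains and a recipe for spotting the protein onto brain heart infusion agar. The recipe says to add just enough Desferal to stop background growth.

Bare agar won't tell me that a patch needs the receptor, since transferrin probably sheds iron that other transporters collect. I need a tbpA-null strain to set the dose. I'll plate it and its parent across 10–50 µg/ml Desferal and keep only doses where the null fails and the parent flourishes. Then I'll run my four knockouts at both extremes of that interval, with the null every time. Too little chelator could hide an essential gene, while testing only the highest dose could make a mere helper look indispensable.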